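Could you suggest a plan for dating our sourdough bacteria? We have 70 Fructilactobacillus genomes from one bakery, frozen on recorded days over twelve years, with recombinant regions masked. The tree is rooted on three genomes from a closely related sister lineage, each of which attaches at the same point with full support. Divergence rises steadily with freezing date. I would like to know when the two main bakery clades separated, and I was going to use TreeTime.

Go ahead with TreeTime, and keep the root you have. Its dates need extra suspicion when it has to choose the root by root-to-tip regression, which ignores shared ancestry and can select a position that puts branch durations at odds with their substitutions. That is when you would want a program that searches for the root during dating. Your three sister genomes have already settled the position independently of the freezing dates, and with a correct root TreeTime should fit about as well as those programs.

First, prune the sister genomes while preserving the root of the bakery clade. Next, put the freezing dates in a table whose names match the tips. Then run `treetime --tree bakery.nwk --aln bakery.fasta --dates dates.csv --keep-root`. The last flag matters because it stops the program from rerooting.

Look over the clock plot for mislabelled samples, and check as usual that the substitutions on each branch are plausible for its duration. Finally, obtain an uncertainty interval for the node joining your two clades and report it with the date.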